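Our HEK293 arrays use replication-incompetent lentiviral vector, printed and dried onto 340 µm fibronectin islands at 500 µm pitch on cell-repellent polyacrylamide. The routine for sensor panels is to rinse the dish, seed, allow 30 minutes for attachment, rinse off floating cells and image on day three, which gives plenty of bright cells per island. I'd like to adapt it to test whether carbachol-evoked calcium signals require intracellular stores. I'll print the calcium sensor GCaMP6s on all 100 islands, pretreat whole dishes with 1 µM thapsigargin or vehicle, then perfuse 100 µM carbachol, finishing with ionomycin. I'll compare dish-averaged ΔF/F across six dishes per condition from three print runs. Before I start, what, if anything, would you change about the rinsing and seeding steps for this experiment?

Let's start with what the first rinse does. It removes loosely bound vector, and whatever comes off afterwards could drift to another island. The gaps are only 160 µm, and a particle that size diffuses at a few square micrometres per second, so it covers roughly 100 to 200 µm in half an hour. Some transfer is plausible, especially with liquid moving, and a cell could also pick up vector on one island and settle on another. That would matter in a sensor panel, where position tells you identity. But here every island carries GCaMP6s, so a stray particle delivers the same sensor, and it can't replicate.

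Could transfer make expression uneven? Somewhat, but ΔF/F largely normalises brightness, and you're averaging 100 islands. Heavy expression can buffer calcium, but thapsigargin comes after expression is established, so both conditions should start alike. Rinsing harder would mainly risk losing useful vector.

Then there's whether 30 minutes leaves enough cells. Each island is about 0.09 mm², with room for a few hundred HEK293 cells, and you already get plenty of bright ones by day three with this timing. GCaMP6s is dim at rest, but even a few dozen expressing cells per island gives thousands per dish. Leftover floaters have nowhere to grip between islands, and perfusion should carry them away.

What about neighbouring islands signalling to each other? Released ATP could cross those gaps, but each dish gets one pretreatment and carbachol reaches every island, so nothing relies on islands being independent. Your replicate is the dish. And if thapsigargin abolishes the response, ionomycin with calcium in the bath will show whether the cells are still there with a working sensor.

None of that gives me a reason to change the rinsing or seeding. Go ahead with your usual routine.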